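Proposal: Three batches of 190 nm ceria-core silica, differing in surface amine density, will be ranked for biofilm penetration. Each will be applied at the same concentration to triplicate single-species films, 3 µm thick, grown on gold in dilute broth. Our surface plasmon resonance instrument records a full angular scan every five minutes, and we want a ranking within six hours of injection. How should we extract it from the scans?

Review: Before choosing a number, consider that the barrier under test lies inside the sensing zone and can rearrange. Any quantity that responds to both the barrier and the material crossing it may stand still, or run backwards, during a successful crossing.

The resonance angle is such a quantity. It rises as particles enter the lowest few hundred nanometres, but drops if biomass there becomes less dense. In these films it can decline for roughly eight hours with penetrating and non-penetrating particles alike, probably because the base loosens. Your whole window lies within that period, so your best batch could be scored as a failure. Nor would I track the waveguide feature, which can be weak at this thickness and disappear as the total internal reflection edge rounds.

Rank by reflectivity at the plasmon minimum, which climbs during penetration even while the angle is dropping. Record through growth and inject only when angle and reflectivity have both reached a plateau. Fit each dip locally, and avoid any normalisation that erases differences in depth. Plot the change in minimum reflectivity since injection, less that of a particle-free control, and order the batches by the size and speed of any sustained rise. Treat differences within the spread of the triplicates as ties. Because restructuring of the film can also make the dip shallower, confirm the leading batch's depth by confocal imaging.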